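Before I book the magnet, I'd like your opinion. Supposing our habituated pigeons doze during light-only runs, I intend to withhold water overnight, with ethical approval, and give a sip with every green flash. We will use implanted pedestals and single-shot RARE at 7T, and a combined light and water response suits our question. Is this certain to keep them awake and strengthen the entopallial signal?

No. Neither better wakefulness nor a stronger signal than with unrewarded viewing has been established. What you can count on is that the procedure gives measurable responses. Pigeons fixed and imaged this way also move their heads hardly more when drinking than when resting, and temporal signal-to-noise holds up over sessions exceeding an hour. Banning water would therefore do little for your images.

Allow about three weeks of habituation and keep the lower jaw free. Start with 0.2 ml offered for 1 s during each 2 s flash, with 28 s of darkness afterward. Record drinking with a piezoelectric jaw sensor and a reference sensor. Of five 30-trial runs, use the first to locate the responsive entopallium and the rest to measure it. Look for roughly 1%, peaking around 5 s after onset.

The jaw record won't remove reward effects, so keep calling the result light plus water. Book a pilot with an eye camera and some water-only trials, and go on to the full series once you see that the dozing birds keep their eyes open.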